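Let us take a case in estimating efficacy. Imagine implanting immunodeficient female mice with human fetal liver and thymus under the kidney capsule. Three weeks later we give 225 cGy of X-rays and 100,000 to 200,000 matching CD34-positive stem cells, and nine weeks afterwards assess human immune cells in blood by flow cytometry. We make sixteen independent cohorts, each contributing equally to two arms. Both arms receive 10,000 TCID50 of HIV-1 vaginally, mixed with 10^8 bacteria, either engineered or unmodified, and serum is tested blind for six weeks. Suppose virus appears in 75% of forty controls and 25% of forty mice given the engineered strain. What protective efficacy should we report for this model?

We compare the risk of infection in the two arms, which is 30 of 40 with unmodified bacteria and 10 of 40 with the engineered strain. Before taking the ratio, we might ask whether poorly engrafted cohorts contain mice that only look protected because they lack human target cells. Each cohort contributes equally to both arms, however, so such mice would lower both infection rates by about the same proportion and leave their ratio essentially unchanged. Infection in 75% of controls also tells us that most animals were susceptible. Poor engraftment therefore cannot plausibly explain the difference.

The relative risk is 0.25 divided by 0.75, or one third, and efficacy is one minus that value. The absolute reduction is 50 percentage points. Because controls received the same number of unmodified bacteria, we are measuring the benefit added by the engineering. With a rough 95% confidence interval of 41% to 81%, calculated without stratifying by cohort, we report **a protective efficacy of about 67%** against vaginal HIV-1 challenge in this model.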